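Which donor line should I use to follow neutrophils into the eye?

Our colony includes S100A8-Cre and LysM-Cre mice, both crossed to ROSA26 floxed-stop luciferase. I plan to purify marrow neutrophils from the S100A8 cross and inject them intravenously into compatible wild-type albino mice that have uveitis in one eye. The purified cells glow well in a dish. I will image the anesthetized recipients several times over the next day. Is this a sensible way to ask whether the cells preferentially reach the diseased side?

The standard approach is to pick the more neutrophil-specific driver, and its weakness is that specificity does not guarantee contrast. When the imaged mouse itself carries S100A8-Cre and the reporter, a neutrophil-rich eye can look no brighter than its partner, possibly because luminous skin hides it. LysM-Cre is the better starting point for that design, although the evidence is limited.

Your recipients, however, are wild type. Their skin and periocular tissues make no luciferase, so reporter light can come only from the cells you inject. Go ahead with your S100A8-Cre donors.

1. Check each preparation for purity and viability by flow cytometry. Handle the cells gently and transfer them promptly, since neutrophils are short-lived and easily activated.
2. Confirm the recipients' uveitis by optical coherence tomography. Include recipients with a sham-injected eye to account for recruitment caused by the procedure.
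3. Take an image before transfer to establish the noise floor, then give every mouse the same number of viable cells.
4. At each time point, give the same weight-based dose of luciferin from one batch, dilate both pupils, and begin imaging ten minutes after the injection.
5. Photograph both sides at matching angles. Try exposures of a few minutes, adjust them to the brightness, and average three or four.
6. Draw equal regions over the eyes, subtract instrument background, and compare diseased and fellow eyes within each mouse. Preferential homing should produce a larger difference than you see in sham recipients.
7. After the last session, image the cleaned globes, because live images cannot distinguish cells inside the eye from cells just beside it.

Try a few recipients first. Only a small fraction of transferred cells is likely to reach the eye, so you need to establish that your cell dose is detectable. Report the result as relative accumulation unless you calibrate it against cell counts.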